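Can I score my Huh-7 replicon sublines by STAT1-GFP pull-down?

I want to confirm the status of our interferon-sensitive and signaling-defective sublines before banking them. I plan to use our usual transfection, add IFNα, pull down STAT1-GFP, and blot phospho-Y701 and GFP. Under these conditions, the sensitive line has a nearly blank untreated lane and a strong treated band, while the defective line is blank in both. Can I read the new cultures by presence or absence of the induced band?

Yes, that reading is sound for your assay.

The time to worry about transfected STAT1 is when signaling-competent cells have a substantial phospho-Y701 band at rest and interferon adds little. Overexpression can cause phosphorylation even without IFNAR1, and such background can make defective cells appear responsive. Knowledge of that effect extends only to unquantified blots in one mouse fibroblast setting, so it isn't the default expectation.

Your description settles the matter. With this construct and protocol, the sensitive line is quiet until you add IFNα and then responds strongly. The defective line stays blank, so the assay plainly reveals the defect you care about. You have no need to make a receptor knockout or retitrate the plasmid.

Run untreated and treated samples from each culture on the same gel, and use the GFP blot to confirm comparable recovery, as you would for any pull-down. Score cultures with a clear induced band as sensitive, score those with recovered protein but no induced band as defective, and bank them accordingly.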